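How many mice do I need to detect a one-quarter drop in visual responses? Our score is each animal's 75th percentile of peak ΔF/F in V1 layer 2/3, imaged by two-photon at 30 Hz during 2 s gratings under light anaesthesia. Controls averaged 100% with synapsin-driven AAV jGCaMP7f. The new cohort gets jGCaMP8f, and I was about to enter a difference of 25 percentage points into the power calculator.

**Best answer:** Enter about 10 points. Under these conditions, jGCaMP8f gives roughly 0.4 times the jGCaMP7f peak, so expect controls near 40% and affected mice near 30%. Although its single-spike response is larger, its brief peaks fall between frames, and it probably builds up less during spike trains. For jGCaMP8m you would multiply by about 0.85, and for jGCaMP8s by about 1.9. These factors rest on limited evidence, so get the mean and between-animal standard deviation from jGCaMP8f pilot controls, using your stimulus and frame rate, before fixing the sample size.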